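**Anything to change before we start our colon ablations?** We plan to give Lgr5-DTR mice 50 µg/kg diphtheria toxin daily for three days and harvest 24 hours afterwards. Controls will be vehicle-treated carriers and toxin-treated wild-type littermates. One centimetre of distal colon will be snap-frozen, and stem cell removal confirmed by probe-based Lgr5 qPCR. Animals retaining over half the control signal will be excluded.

**Accepted answer**

Nonspecific toxicity is the usual objection, and your treated wild-type littermates already address it.

Look instead at the exclusion rule, which trusts a single identifier to stay exclusive during repair. Whenever a marker is put to a new use, overlooked populations can contribute and be mistaken for the target. The fly breathless enhancer is fine for viewing airways, for example, but sorting embryonic cells on its reporter also collects unrelated tissues that a microscopist would ignore.

Your lysate likewise includes every source of Lgr5. Because the gene responds to Wnt signalling, surviving crypt cells could become new sources, and you would reject mice in which ablation worked.

In the stomach corpus, your schedule can leave Lgr5 mRNA at control levels although chief cells are nearly eliminated, apparently because survivors upregulate it. There, ablation should be confirmed by loss of cells stained for gastric intrinsic factor. Results aren't uniform across labs, and the colon may behave differently, so treat this as something to test.

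That stain won't identify colonic stem cells. Run a pilot, fixing adjacent tissue a day after each dose, and score crypt-base cell death and loss alongside an independent stem cell marker validated for colon. Exclude no animal on Lgr5 qPCR or in situ signal unless it tracks those counts.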